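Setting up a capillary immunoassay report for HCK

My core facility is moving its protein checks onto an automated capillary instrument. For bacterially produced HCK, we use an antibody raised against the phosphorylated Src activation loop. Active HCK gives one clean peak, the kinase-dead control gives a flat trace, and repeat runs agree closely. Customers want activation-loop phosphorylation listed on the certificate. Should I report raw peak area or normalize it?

Add an HCK mutant with phenylalanine at the activation-loop tyrosine before certifying that site. The instrument separates by size, so antibody bound anywhere on HCK contributes to the same peak. Your flat control has lost all its autophosphorylation, and close repeats establish only precision. Borrowed antibodies can mislead this way: anti-phospho-HIPK2 recognizes bacterial DYRK1A even without the corresponding tyrosine, Tyr321.

Produce the new mutant, wild type and dead control under matching conditions. Run each with the Src antibody, a general phosphotyrosine antibody and a total HCK antibody. Subtract the dead control's phospho-area, then divide by total HCK area, provided that total is well above baseline.

Accept the site claim if the loop mutant loses the Src-antibody peak yet keeps general phosphotyrosine signal. If the peak persists, try another antibody, and don't use the residual area as a correction, since the mutant's activity may differ. If both signals disappear, the test is inconclusive and you need tandem mass spectrometry.

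Until then, certificates should give the antibody name and say "tyrosine autophosphorylation detected, position not determined."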